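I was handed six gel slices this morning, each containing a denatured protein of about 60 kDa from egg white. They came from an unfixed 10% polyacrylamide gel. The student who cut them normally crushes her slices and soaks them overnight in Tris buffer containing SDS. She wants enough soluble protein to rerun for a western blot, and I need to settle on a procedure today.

Does anything need changing? I remember that protein from agarose melted in iodide can stick to a silica column and refuse to come off, and that about 1% thiol reductant must go in before the heat. But these slices are polyacrylamide. They will not dissolve that way, and her protein will simply diffuse into buffer without meeting hot iodide or silica. I will follow her routine: crush the slices, shake them overnight in the SDS buffer, spin out the fragments, and concentrate the supernatant if necessary before loading it.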